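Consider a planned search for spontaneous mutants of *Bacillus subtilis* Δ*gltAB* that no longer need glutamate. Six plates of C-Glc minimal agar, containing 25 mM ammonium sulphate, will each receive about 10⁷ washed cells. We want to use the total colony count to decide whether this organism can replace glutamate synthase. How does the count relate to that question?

A colony requires a mutant both to arise and to grow. The expected count is therefore M × P, where M counts mutants arising before or after plating, and P is their chance of forming colonies. Medium can affect either term, so zero cannot show that no bypass exists.

For this strain, expect empty plates at 25 mM ammonium sulphate and colonies with more ammonium, especially alongside urea. Which term changes is unsettled, but the product rises. Make all six plates with 134 mM ammonium sulphate and 74 mM urea, and count after eight days at 37°C.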